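Can a background be too neutral? Fruit fly larvae crawl away from yeast paste containing the bacterium Erwinia carotovora when the paste rests on nutrient agar. On plain agar, they stay put. The bacteria probably need fresh nutrients to make their repellent, so the simpler arena hides the behaviour.

Whenever a signal depends on living metabolism, simplifying the surroundings risks removing what sustains it. Keep that in mind as we change fields.

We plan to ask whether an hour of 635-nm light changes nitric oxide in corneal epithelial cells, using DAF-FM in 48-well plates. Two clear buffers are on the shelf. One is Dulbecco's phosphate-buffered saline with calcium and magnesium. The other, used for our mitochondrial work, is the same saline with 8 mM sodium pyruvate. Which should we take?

The first bottle is our plain agar. The corneal cells correspond to the bacteria, and the dye, like the larvae, can only report what is made. We should suspect that unfed cells will give a flat result, which we might misread as indifference to light.

Take the second bottle, and don't swap its fuel for another. In a retinal pigment epithelial line, the substrate governs the presence and even the sign of the response: about 15% up with pyruvate, nothing without substrate, and about 20% down with succinate. The explanation is unproven, and corneal cells may differ. So begin with 8 mM pyruvate, and pilot both buffers at 37°C, each against foil-covered shams on the same plate.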